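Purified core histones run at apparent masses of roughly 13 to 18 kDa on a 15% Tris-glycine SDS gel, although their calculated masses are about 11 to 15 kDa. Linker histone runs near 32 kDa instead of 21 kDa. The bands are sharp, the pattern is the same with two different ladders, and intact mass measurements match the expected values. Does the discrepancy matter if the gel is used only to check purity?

No, this is normal and doesn't affect a purity check. Histones migrate slowly on SDS gels, largely because their positive charge offsets some of the bound detergent's negative charge. Lysine-rich H1 routinely runs above 30 kDa, and your intact masses already confirm the expected sizes.

To get the most from the gel:

1. Compare with a verified histone preparation. From the top, expect H1, H3, H2B, H2A and H4, with H2B and H2A close together.
2. Load 1 to 2 µg per histone for Coomassie staining, plus a lane with five times as much to reveal minor contaminants.
3. Watch for clipping products just below H3 or H1, and use fresh reducing agent, since H3 disulfide dimers can pass for impurities.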